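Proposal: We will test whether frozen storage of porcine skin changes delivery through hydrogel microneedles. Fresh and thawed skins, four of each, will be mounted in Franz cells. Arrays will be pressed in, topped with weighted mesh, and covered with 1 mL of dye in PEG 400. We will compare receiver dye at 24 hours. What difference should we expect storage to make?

Review: The design assumes that a pressed contact will last through a long soak, and nobody looks at it again. When wetting separates such parts, the loss is easily credited to the variable under study. Histologists see this when slices of aerogel implant come off their slides during staining, leaving a gap that resembles resorption.

Your array may likewise leave the skin. Deprived of tissue water, its needles will not swell, and that cell will read near zero. I cannot predict the storage effect, but with four cells per group, one lifted array could create a difference or conceal one.

Please replace the weighted mesh, which holds unreliably under liquid, with a rigid open grid clamped into the cell. Rest it on a 0.5 mm spacer surrounding the inserted array, so that the gel can expand, and add dye only after clamping. Inspect every array at the end. An imprint with unswollen needles and no delivery should be recorded as failed retention, whichever skin it came from.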